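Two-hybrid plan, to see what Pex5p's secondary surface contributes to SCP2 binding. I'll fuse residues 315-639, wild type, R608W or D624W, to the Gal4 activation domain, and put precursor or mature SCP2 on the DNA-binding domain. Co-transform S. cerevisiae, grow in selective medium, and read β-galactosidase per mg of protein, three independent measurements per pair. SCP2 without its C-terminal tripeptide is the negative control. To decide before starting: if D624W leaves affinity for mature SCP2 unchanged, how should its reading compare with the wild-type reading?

I first ask whether these proteins have what two-hybrid assays depend on: solubility, folding in yeast and the ability to meet in the nucleus. The Pex5p cargo-binding domain and SCP2 are both soluble, and this fragment lacks the N-terminal region that docks at peroxisomes. SCP2 needs its C-terminal tripeptide free, which the usual arrangement, with Gal4 at the N-terminus, provides.

Yeast's own Pex5p could bind that tripeptide and divert some bait. However, the bait is identical in the wild-type and D624W strains, so this competition should lower both readings alike. It would matter only if it erased the signal, which is unlikely with an expressed, nuclear-targeted fusion.

I also wonder whether D624W could lower the amount of folded prey, since β-galactosidase reflects abundance as well as affinity. A surface substitution that preserves binding is unlikely to destabilise the domain greatly, and an immunoblot would check this if the readings differed.

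I therefore expect D624W with mature SCP2 to give about the same activity as wild type, within experimental scatter, with both well above the control lacking the tripeptide. Because the assay is only semi-quantitative, that match would not by itself exclude a small affinity change.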